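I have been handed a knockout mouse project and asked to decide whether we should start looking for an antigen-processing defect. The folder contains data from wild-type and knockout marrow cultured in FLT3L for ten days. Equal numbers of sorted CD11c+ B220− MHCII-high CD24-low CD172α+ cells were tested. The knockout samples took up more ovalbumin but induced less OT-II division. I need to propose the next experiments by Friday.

Before anything else, I need to compare the genotypes using only CD115− CX3CR1− cells from that gate. Those are the functional cDC2s. The CD115+ CX3CR1+ cells beside them are DC-lineage precursors, good at capture and bad at priming, and they can be half the total or more. If the knockout simply leaves more precursors, I could get both observations with perfectly normal processing.

Can I rescue the old files? Without those markers I cannot, so I will relabel them "cDC2-gated cells". Checking Zbtb46 would not help either, as precursors express it too.

My new panel needs viability, CD11c, B220, MHCII, CD24, CD172α, CD115, CX3CR1 and CD83, with one detector free for ovalbumin. I will keep samples cold so that CD115 stays detectable. I will select live singlets, CD11c+ B220− cells, MHCII-high cells and then CD24-low CD172α+ cells. Fluorescence-minus-one controls will define my CD115 and CX3CR1 boundaries. I will collect double positives for comparison and split double negatives into immature CD83− and mature CD83+ tubes. I need frequencies for both genotypes, especially since the rough figure of half reflects only one laboratory's C57BL/6 cultures.

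I will read uptake by subset after an hour with fluorescent ovalbumin at 37°C versus 4°C. Separately, I will pulse cultures for 30 minutes at 100 µg/mL ovalbumin, wash, sort, and plate graded numbers with 25,000 naive OT-II cells for three to five days. I must follow viability, because precursor death may contribute to weak responses. Wild-type cDC2s should show modest uptake, strong priming and overnight clusters with dendrites.

If matched subsets behave alike and only their frequencies differ, I will pursue development or survival. If purified knockout cDC2s still prime badly, processing becomes worth testing.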